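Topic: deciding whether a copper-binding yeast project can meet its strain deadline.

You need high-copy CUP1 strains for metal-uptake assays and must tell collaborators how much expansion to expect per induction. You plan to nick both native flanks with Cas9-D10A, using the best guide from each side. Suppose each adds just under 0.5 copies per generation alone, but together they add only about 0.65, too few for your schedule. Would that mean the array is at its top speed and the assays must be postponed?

That result would give you the speed of one pair, without establishing a limit for the array. At native CUP1, two strong guides can outperform either alone and still fall below their sum. Replacing one with a moderate guide can make expansion two to three times as fast. Even a partner that barely works alone can roughly double what a strong guide achieves by itself.

The cause is unsettled. Simultaneous breaks at both ends might prevent productive repair, or certain sequences and positions might cooperate better. You can choose a pair without knowing which is true.

Before moving the deadline, do the following.

1. Go back to the guides you rejected. A low solo rate means few copies gained alone, and need not mean poor nicking.
2. Keep your best guide and choose one or two weaker partners on the opposite flank. Start with one near 0.15–0.21 copies per generation, and don't rule out a nearly inactive one. If you have access to a pair that already works well, copy its sequences and positions.
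3. In the finished strain intended for the uptake assays, set up the new pairs, the original pair, each guide alone and a non-targeting control.
4. Induce triplicate cultures for three days, using 10 nM β-estradiol if the nickase is estradiol-inducible. Record densities at every dilution so that you can count generations.
5. Measure copy number by qPCR before and after, and divide the gain by the number of generations.
6. Compare these absolute rates. Beating the sum of two small solo rates does not make a pair fast enough.
7. Estimate the generations required as (target copies − current copies)/the best pair's rate. If that extends beyond three days, remeasure along the way, since the advantage may not last through longer induction.

Use the exact pair with the highest rate, keeping the original if it ties or wins, and set the assay date from that rate.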